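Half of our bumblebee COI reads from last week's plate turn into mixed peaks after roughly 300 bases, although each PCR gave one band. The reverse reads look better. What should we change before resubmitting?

My best bet is polymerase slippage at a long A or T run, common in bee COI and invisible on a gel. Check where the mixing starts in a few traces:

1. If it follows such a run, reamplify with a proofreading enzyme such as Phusion, using about 30 cycles and primers without inosine.
2. If it starts abruptly without one, suspect a nuclear copy carrying an indel. Switch to bee-specific primers and thoracic muscle DNA.
3. If the signal fades into noise, clean up again, requantify and match the facility's template amount.

Before paying for repeats, assemble both directions, since their clean portions may cover the barcode. If the reverse reads stay clean throughout, ask the facility to rerun the forwards with fresh primer. Otherwise, test your fix on four failures first.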